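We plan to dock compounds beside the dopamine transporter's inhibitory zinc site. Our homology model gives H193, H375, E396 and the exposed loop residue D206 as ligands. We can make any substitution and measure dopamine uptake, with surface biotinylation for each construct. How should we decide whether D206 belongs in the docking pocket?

Poor trafficking is the usual concern, but your biotinylation will catch that. I'd think harder about judging a predicted contact through activity. Replacing a part introduces new properties, which can change function whatever the original did. If alanine did nothing but another substitution shifted inhibition, you could keep D206 and dock into a pocket that doesn't exist.

Indeed, D206A can leave the IC50 near 1 µM while lysine and cysteine raise it severalfold, though the residue probably doesn't touch zinc. Labs' results are mixed, so check this yourself.

Start with alanine, titrating zinc from submicromolar to millimolar beside wild type and a mutant lacking an essential ligand. If it is silent, try lysine, cysteine and glutamate, but don't let modest shifts restore the assignment. Silence isn't decisive, since some sites survive losing a ligand, but it puts the model in doubt. Before docking, mutate the rival candidate D191 and measure both aspartates' distances to zinc in available structures, giving those more weight than your modelled loop.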